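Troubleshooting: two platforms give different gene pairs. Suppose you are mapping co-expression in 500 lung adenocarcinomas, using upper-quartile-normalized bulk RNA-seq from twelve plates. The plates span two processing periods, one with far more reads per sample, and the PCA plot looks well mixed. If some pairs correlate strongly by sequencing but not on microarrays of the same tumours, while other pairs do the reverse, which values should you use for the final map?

Recompute the sequencing values before using them. This disagreement is characteristic of scaled tumour cohorts pooled across very different library sizes. Many genes' counts are not proportional to total reads. A single scale factor undercorrects those that rise faster and tilts flat ones downward, even when PCA looks fine. The likely link to the disagreement is that matching trends raise correlations and opposing trends lower them, though library size may represent other batch differences.

To see the dependence, correlate each gene's normalized values with raw library size using Spearman's coefficient. Repeat with library sizes shuffled among tumours many times. If the actual spread exceeds nearly all shuffled spreads, expression depends on library size or something that follows it. Passing would not clear the data, since misleading correlations also track purity and flow cell chemistry, so correct this cohort either way.

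The fix is RUV-III with pseudo-replicates. It subtracts library-size and batch variation gene by gene, reducing dependence and agreeing better with microarrays than scaling does.

1. Return to raw counts and take logs.
2. Assign tumours to roughly homogeneous subtypes found in both periods. Labels can be rough, as long as they are not mostly wrong.
3. Pick control genes that respond to unwanted variation but show little biology.
4. Build the essential replicate sets. On each plate with at least two or three tumours of a subtype, average them, then link that subtype's averages across plates.
5. On plates with 12 or more of a subtype, you may add a pair comprising the averages of the three largest and three smallest libraries.
6. If you want purity variation removed, add a cohort-wide pair for each subtype, averaging its three purest and its three least pure tumours.
7. Fit several numbers of factors, rerun the shuffle comparison, and keep a setting that cuts dependence while retaining known biology.

Replace the scaled table with this output and rebuild the map.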